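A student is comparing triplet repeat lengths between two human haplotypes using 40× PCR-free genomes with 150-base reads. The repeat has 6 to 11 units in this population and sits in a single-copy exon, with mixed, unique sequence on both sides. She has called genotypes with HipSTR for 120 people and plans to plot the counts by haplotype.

Question 1: When can short reads missize an allele that fits within one read?

Answer: Trouble arises when the tract takes up much of the read and lies in repetitive sequence, such as an Alu. Few reads then span it and map reliably, so a longer allele may vanish from the call. Precise comparisons at such loci call for deep long-read amplicons from everyone.

Question 2: Does her locus have that weakness?

Answer: No. It is at most 33 bases long and has unique flanks. Spanning reads per allele are about (C/2) × (R − L − 2F)/R. With depth C of 40, read length R of 150, tract length L of 33, and required flank F of 10, she can expect about 13. Her shortest allele gets about 15, so support is ample and nearly even.

Question 3: What should she do next?

Answer: She should apply the usual depth and quality filters, phase the HipSTR calls with nearby SNPs, and make her plot. Nothing here warrants ordering DNA or sequencing again.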